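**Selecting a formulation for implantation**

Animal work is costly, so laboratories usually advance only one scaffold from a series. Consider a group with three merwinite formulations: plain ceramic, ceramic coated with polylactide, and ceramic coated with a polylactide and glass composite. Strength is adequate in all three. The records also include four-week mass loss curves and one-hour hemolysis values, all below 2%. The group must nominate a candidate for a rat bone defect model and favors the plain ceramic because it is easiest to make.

The usual approach is to mark hemolysis as passed and decide on other grounds. Its weakness is that merwinite, a reactive silicate, is still changing the medium when a short assay ends. After a full day, apparently equivalent formulations may range from almost no lysis to tens of percent. Mass loss cannot fill the gap, since the fastest-degrading scaffold may be the gentlest to cells. The nomination should wait for a 24-hour comparison.

Prepare independent triplicate tubes for 1 and 24 hours, using blood from several donors where possible. Fix the mass, volume and buffer throughout. One unvalidated but reasonable starting load is 90 mg per 0.9 mL of 1% washed red cells in sterile phosphate-buffered saline. Because cells weaken and ceramics shed particles with time, each incubation requires its own saline negative control, water-lysed positive control and scaffold blanks without cells.

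After incubation at 37 °C, remove the cells by centrifugation and centrifuge the liquid once more. The corrected signal, A, is the absorbance difference between 541 and 700 nm, minus that of the matching blank. Using controls incubated for the same period, calculate:

Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative)

Before ranking, record the supernatant pH and verify that no scaffold depletes hemoglobin from dilute lysate over 24 hours, which would give it a false advantage. A deteriorated negative control requires fresher cells. Almost complete lysis across the series requires a smaller load or an intermediate time.

Enter both readings in the selection table, and let the 24-hour value represent hemolysis in the decision. Ease of manufacture can break the tie if the candidates still agree then.

This practice rests on limited evidence, and the familiar 2% and 5% limits were devised for brief tests. Tubes lacking plasma and fluid exchange probably magnify injury, so high late lysis justifies further investigation without establishing that an implant would harm the rat.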